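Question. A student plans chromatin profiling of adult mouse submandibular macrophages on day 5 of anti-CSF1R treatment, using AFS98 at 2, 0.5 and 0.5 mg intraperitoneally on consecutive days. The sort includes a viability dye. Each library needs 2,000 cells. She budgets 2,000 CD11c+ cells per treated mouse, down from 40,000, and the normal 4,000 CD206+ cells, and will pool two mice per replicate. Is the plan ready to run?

Model answer. Dead cells often spoil chromatin libraries, but the viability dye deals with that. The weak point is the assumption that one population will pass untouched through a treatment aimed at a receptor it carries. How much established cells need a signal over a few days cannot be read from their developmental requirements or their neighbours' response. It has to be measured.

Her budget allows no loss of CD206+ cells. If only a tenth remain, two mice supply 800 cells, and every treated replicate of that subset falls short.

The plan is therefore not ready. Short CSF1R blockade markedly depletes CD11c+ cells and sometimes leaves CD206+ cells relatively intact, but labs disagree for reasons nobody has tested, and on her schedule both can fall sharply. She should provisionally assume heavy loss of both. At 10% retention and a safety factor of 1.5, the rarer subset requires 2,000 × 1.5 ÷ 400, rounded up to eight mice. Before fixing that number, she should run her regimen in a few treated and isotype animals, count each subset per gland, and size the pools for whichever yields fewer cells.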